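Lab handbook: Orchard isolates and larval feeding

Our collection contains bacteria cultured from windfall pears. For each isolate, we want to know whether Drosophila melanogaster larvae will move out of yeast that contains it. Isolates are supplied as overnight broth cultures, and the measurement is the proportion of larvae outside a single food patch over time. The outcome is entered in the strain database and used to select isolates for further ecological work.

1. **Pour nutrient plates.** Use 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. This choice matters most. Water agar looks more neutral, but larvae stay even in food containing the known repellent Erwinia carotovora Ecc15 on it. Stationary-phase cells apparently need fresh nutrients to make their still unidentified cues, and yeast paste is not enough.

2. **Standardize the dose.** Resuspend each culture in PBS at OD600 200 and stir 100 µL into 0.5 g of yeast, about 500 µL. Nominal density is suspension OD × suspension volume ÷ yeast volume, giving 40. Pilot 5–40, since Ecc15 acts slowly at 5–10 and quickly at 20–40.

3. **Prepare controls on nutrient agar.** Live Ecc15 shows that the assay works. Clean yeast, heat-killed cells and harmless E. coli should all retain larvae. Match the bacterial densities.

4. **Rest 100 µL patches on the plates.** Allow 30 minutes at room temperature so that the cells have access to the medium. This interval works for Ecc15, although the minimum is unknown.

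5. **Add at least 40 rinsed second instars per plate.** Keep them dark and count those off the food repeatedly for at least 2.5 hours, by which time most should have left Ecc15. Use triplicate plates in three independent experiments to capture variation between batches.

6. **Run each live mixture on agarose in parallel.** This reveals dependence on the substrate. Colony counts cannot replace it, because living cells need not be producing cues.

7. **Vary substrate and duration before recording a negative.** Apple-juice agar is another option. Nutrients do not make every species repellent, and some act slowly: Pseudomonas entomophila causes no rapid escape on nutrient agar but can be avoided later in other assays. Enter the medium, dose, rest and observation time in the database, since the conclusion covers only those conditions.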